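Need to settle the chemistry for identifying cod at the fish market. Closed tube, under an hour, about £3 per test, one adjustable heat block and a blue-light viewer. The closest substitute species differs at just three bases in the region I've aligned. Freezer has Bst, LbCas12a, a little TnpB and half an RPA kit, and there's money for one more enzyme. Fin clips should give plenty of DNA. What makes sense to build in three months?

I'd buy AapCas12b and build a one-pot LAMP/Cas12b test. It works alongside your Bst at about 60 °C, so the tube stays shut, and the guide supplies discrimination that LAMP alone may lack. LbCas12a won't survive that temperature, and TnpB would take too much development.

Before ordering, look on both strands for a TTN PAM that puts at least one difference, preferably two, in roughly the first eight spacer bases. A PAM present in cod but lost in the substitute is even better. Check the site across multiple cod sequences and other likely substitutes, and keep it outside the primer sequences, which would overwrite the differences. If nothing fits, search other mitochondrial regions.

Start with 25 µl containing 8 U Bst, 1.6 µM inner, 0.2 µM outer and 0.4 µM loop primers, 1.4 mM each dNTP, 6 to 8 mM magnesium, 50 nM Cas12b/guide and 500 nM quenched FAM reporter. Run for 40 minutes and view through an orange filter. For extraction, heat a pinhead of fin in 100 µl of 25 mM NaOH at 95 °C for five minutes, neutralise with Tris and use 2 µl. Try lysis at 60 °C too, to avoid waiting for the block to cool. Around £3 is realistic, and halving the volume helps pay for controls.

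Spend the first month screening two primer sets and three guides, the second on combining the reactions and crude extracts, and the third on blind testing sequence-confirmed fish. Always run cod, the closest substitute and a blank. Fix the reading time using concentrated substitute DNA, since mismatched targets can eventually glow.

If the combined reaction is weak, lower the Cas12b or keep it in the cap and flick it down after LAMP. Your fallback is RPA with LbCas12a in the cap at 37 to 39 °C, which you can prototype from the freezer, though it prefers a TTTV PAM and costs more per test. If you later try your TnpB with LAMP, and it's a moderately heat-tolerant reporter cutter such as SfaTnpB, scan around 48 °C and judge by fluorescence. Running that cool spares the nuclease, which needs only modest amplification to give a signal.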